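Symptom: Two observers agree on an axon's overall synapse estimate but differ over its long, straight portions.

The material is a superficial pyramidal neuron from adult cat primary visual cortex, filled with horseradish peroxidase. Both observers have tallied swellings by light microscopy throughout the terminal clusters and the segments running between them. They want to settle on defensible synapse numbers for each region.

Likely cause: Swellings between clusters are often very small, so the observers may be using different cutoffs. However, even an agreed tally will overstate synapses there by a factor of roughly 1.8. Little more than half of those swellings are synaptic, and the others enclose mitochondria with no vesicles. Inside clusters, almost all are synaptic, and their abundance can hide the error in the total.

Remedy: Agree on a size threshold, record it, and recount the two regions independently. Take the cluster tally at face value. Multiply the tally from the intervening segments by 0.55, whether or not they appear myelinated, and give bounds using 0.4 and 0.7. Add the regions only afterward. Skip this reduction for boutons already verified as synaptic.

Verification: These factors are provisional, and the bounds may be too narrow. To test them, choose swellings across your size range from both regions of several cells, and section each completely for electron microscopy. Use the fraction showing vesicles and a postsynaptic density. Recalibrate whenever the species, age, cell type or label changes.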